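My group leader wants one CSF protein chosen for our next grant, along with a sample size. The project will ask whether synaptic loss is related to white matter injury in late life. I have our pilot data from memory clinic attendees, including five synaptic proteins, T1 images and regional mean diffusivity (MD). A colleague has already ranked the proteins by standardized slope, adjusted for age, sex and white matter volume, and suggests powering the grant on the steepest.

Both decisions rest on those slopes, and the steepest might simply belong to the protein that tracks ventricular size most closely. Big ventricles may lower concentrations by dilution while CSF in the voxels lifts MD. White matter volume does not rule that out, and a larger sample would only estimate the same bias more precisely.

Before ranking anything, I'll segment the T1 images, regress total ventricular volume on intracranial volume, and save the standardized residual, V. After seeing how V relates to the proteins and MD, I'll add it to all five models, region by region, on unchanged rows. For each I want the old and new coefficients, confidence intervals, and attenuation, 1 − new/old. I'll also repeat this among the cognitively unimpaired.

I'll favor a protein whose slope stays sizable and reasonably precise, and calculate power from the model containing V. If a slope halves, I need roughly four times the participants, other things being equal.

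Adjustment could remove real neurodegenerative signal too, so I won't label the weakened candidates artifacts. The grant will say that our pilot cannot distinguish their associations from ventricular enlargement.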